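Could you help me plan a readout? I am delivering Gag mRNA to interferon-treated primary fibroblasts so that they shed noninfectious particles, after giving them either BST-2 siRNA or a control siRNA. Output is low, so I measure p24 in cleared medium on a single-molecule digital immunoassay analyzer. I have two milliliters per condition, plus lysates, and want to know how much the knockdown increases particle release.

Separate the particles before using the analyzer. However sensitive it is, it also counts soluble p24, and that may be the bulk of the antigen from your control cells, where BST-2 is still tethering. A rise of 5–8-fold in whole medium can accompany one nearer 20–40-fold in particles, so regard a direct reading as the likely minimum. Some groups see little discrepancy, which is why you should check your fibroblasts.

Keep 0.2 mL as input and spin 1.5 mL at 23,000 g for three hours. Measure input, resuspended pellet and supernatant. The last two should together contain the p24 expected in 1.5 mL of input. Take particular care with the control pellet, since losing it would overstate the rescue.

Next, find the proportion that pellets in each condition. If the proportions match, direct readings will do. Otherwise, report knockdown pellet p24 over control pellet p24, each divided by its lysate Gag. If material permits, confirm the ratio and Gag processing by blotting pellet dilutions. Your answer will cover only the restriction that the knockdown removes.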